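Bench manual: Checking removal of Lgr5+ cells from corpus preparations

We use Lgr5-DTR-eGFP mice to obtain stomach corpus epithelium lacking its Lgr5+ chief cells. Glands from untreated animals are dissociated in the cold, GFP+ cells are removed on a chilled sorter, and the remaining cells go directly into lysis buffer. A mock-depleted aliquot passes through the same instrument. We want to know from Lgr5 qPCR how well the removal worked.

Ordinary Lgr5 qPCR is suitable here. It can mislead after several days of diphtheria toxin in living mice, when surviving cells apparently raise Lgr5 in response to stromal signals. That effect varies among labs and should be checked against gastric intrinsic factor staining in dosed animals. These cells come from uninjured tissue and are lysed as they are sorted, leaving no opportunity for such a response.

1. Extract both fractions together and reverse transcribe equal amounts of RNA, so that handling is comparable.
2. Amplify Lgr5 and stable reference genes in triplicate, which corrects for input and exposes pipetting errors.
3. Include controls without template and without reverse transcriptase, because background can resemble residual expression.
4. Calculate relative Lgr5 as 2^(−ΔΔCt), using the mock-depleted aliquot as calibrator because it shares the same source and handling.
5. Read a large decrease as successful removal, since expression per cell has had no time to rise.
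6. If the signal barely changes, review the gates and sort purity, because Lgr5-expressing cells probably remain.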